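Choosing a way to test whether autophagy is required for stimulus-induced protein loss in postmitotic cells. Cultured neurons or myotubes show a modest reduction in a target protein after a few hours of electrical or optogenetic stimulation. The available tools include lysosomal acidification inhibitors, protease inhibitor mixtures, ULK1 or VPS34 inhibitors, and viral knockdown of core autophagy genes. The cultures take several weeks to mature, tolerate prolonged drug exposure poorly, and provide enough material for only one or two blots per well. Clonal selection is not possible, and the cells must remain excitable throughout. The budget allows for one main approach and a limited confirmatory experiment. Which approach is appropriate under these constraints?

Use acute VPS34 inhibition as the main approach. It blocks autophagosome formation within the few hours you need, and avoids the adaptation and altered excitability that can follow days of knockdown. Start with 1 µM SAR405 or VPS34-IN1, added an hour before stimulation and kept in throughout.

Run vehicle and inhibitor, each with and without stimulation, in at least three independent cultures, adding more if the loss is small relative to the scatter. Harvest as stimulation ends, before markers can recover. Compare the fractional loss within each treatment, since the drug may shift the baseline. Cut each membrane to read the target, LC3 and p62, normalizing to total protein. In spare wells, both resting and stimulated, confirm that the drug prevents LC3-II accumulation during a short bafilomycin treatment and leaves evoked calcium responses or contractions intact.

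Because VPS34 also supports endosomal traffic, spend the confirmatory experiment on a ULK1/2 inhibitor, such as 1 µM MRT68921. Rescue by both is good evidence for autophagy, while rescue by VPS34 inhibition alone suggests an endosomal route. If you need genetic evidence and can transduce most cells, use ATG7 knockdown for confirmation instead, allowing 7 to 10 days.

Acidification and protease inhibitors only establish lysosomal involvement, and bafilomycin also impairs synaptic vesicle loading. Electrical stimulation can also largely erase the LC3-II buildup from bafilomycin, though this may not happen in your cells. Check that bafilomycin alone still raises LC3-II in stimulated wells, and if it doesn't, try protease inhibitors for that control. If autophagy is demonstrably blocked during stimulation and the loss persists, consider the proteasome or reduced synthesis.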